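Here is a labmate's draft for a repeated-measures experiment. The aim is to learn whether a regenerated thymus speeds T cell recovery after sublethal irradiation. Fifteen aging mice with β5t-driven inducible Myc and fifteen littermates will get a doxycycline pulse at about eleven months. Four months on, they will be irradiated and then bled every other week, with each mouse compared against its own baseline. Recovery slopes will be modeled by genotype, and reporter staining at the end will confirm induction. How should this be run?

The main change is to establish which mice have regrown a thymus before you irradiate them. In this model only about a third do, so your fifteen carriers would include roughly five responders and ten mice with thymi like those of aged controls. Any benefit of regrowth would be diluted in the genotype slope. Using each mouse as its own baseline does not undo that mixture, and the reporter labels both kinds similarly. Final thymus size won't settle it either, because irradiation itself depletes the organ.

I would revise the draft as follows.

1. Use 2 mg/ml doxycycline with 5% (w/v) sucrose in the drinking water for two weeks. The rough one-third yield applies to that regimen, and your age and waiting period are within its range.
2. Set aside induced carriers and treated littermates for an unirradiated pilot. Scan the upper thymus with 40 MHz ultrasound at 6–8 mm depth, then count thymic cells and stain the epithelium. Look for about 60% reporter labeling, and revisit induction if the small thymi are far below it.
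3. Match volumes to counts, treating more than 1.5 times mean aged-control cellularity as enlarged. Try 100 million cells and 10 mm³ initially, replace them with your own values, and tally the wrong calls.
4. Induce at least 45 carriers to obtain fifteen responders, and more if the pilot yield is lower. Add young controls.
5. Scan the main cohort shortly before irradiation and fix the assignments then.
6. Follow the bleeding schedule as drafted. In the write-up, note that whatever allows regrowth might also affect recovery, since responders were not chosen at random.

Replace genotype in the model with a four-level group term, and fit separate recovery curves for enlarged carriers, unenlarged carriers, treated aged littermates and young mice.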